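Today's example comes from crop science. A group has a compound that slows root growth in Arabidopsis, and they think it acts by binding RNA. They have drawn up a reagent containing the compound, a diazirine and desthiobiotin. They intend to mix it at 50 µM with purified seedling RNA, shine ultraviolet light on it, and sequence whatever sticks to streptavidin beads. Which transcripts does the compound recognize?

Notice that the desthiobiotin is already there when the lamp comes on. That tag, or its linker, seems to have a weak affinity for RNA, and the diazirine turns passing contacts into covalent bonds. Washing cannot undo them, so unrelated transcripts can crowd out the real target. Excess free compound might still displace the reagent from its target, which makes competition falsely reassuring.

So replace the tag with a terminal alkyne. Incubate for 30 minutes, irradiate at 365 nm for 15 minutes, and precipitate. Now attach desthiobiotin azide by copper-catalyzed click chemistry, clean up, and capture. You will lose around half your material. Pay that price, because finding a target depends on how far it stands above everything else.

Alongside, run the same diazirine and alkyne without the compound, and call hits against that control. The support for this advice comes from one bacterial riboswitch and its ligand, so check it in your plant RNA. By RT-qPCR, the control should capture almost nothing, and free compound should lower candidates while sparing unrelated transcripts.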